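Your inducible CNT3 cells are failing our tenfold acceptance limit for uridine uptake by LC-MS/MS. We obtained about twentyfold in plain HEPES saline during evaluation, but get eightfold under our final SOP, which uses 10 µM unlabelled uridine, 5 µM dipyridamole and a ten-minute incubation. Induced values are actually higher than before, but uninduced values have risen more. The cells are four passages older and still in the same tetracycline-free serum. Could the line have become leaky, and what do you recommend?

My best bet is the dipyridamole, and I'd try 50 nM NBMPR in its place. LC-MS/MS measures the uridine remaining in the cells, including their own, and blocking both ENT1 and ENT2 can raise the uninduced signal proportionally more than the induced one. Trapping of uridine is the likely reason, though that is unproven. NBMPR at this concentration leaves ENT2 open and tends to keep controls low. Four passages in the same serum make new leakiness less likely.

Run induced and uninduced cells side by side with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole. Give each condition its own wells without substrate, since a raised blank suggests retained endogenous uridine. Don't subtract these blanks for the ratio, as they can be a large part of the control signal and make it unstable. Include wells with sodium replaced by NMDG, and sample at 0.5, 1, 2, 5 and 10 minutes, since a plateau in the induced cells also compresses the ratio.

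If the original conditions restore twentyfold, the line is unchanged. Use NBMPR or no inhibitor, whichever gives the better ratio. If you must keep dipyridamole, try labelled uridine to remove the endogenous background, and a time within the induced cells' linear range, probably one to two minutes. Repeat the comparison if you change substrate, because dipyridamole can improve the ratio with others, such as gemcitabine.

If all three conditions fail and the background is sodium dependent, compare an early vial and replace the culture if that passes. Otherwise, revise the SOP and confirm the tenfold limit under those conditions.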